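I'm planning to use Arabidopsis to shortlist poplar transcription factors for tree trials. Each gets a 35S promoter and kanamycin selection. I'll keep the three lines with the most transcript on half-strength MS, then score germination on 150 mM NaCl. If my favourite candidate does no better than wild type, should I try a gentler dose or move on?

Your lines qualify in one environment and have to perform in another. A stress can alter both the making and the survival of an RNA, so abundance beforehand doesn't guarantee abundance during treatment. Should salt deplete your transcript, a protective poplar gene could look useless and miss the shortlist. This can happen with 35S constructs, though nobody knows how often.

So before doing either, measure the transcript in every line with and without 150 mM NaCl, with wild type alongside. Harvest three independent pools per condition within your scoring window, say at 48–72 hours, and normalise to references that salt leaves steady. If only one line drops, replace it. If independent lines all drop, suspect the construct and record the candidate as unresolved. Repeat the germination test with whichever lines keep the most transcript on salt.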